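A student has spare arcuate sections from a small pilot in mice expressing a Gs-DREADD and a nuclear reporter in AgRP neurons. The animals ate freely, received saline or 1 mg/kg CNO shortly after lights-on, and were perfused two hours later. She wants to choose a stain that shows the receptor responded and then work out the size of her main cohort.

Start from what makes a nucleus stain. Gs raises cAMP, which activates protein kinase A, which phosphorylates CREB. A phospho-CREB (pCREB) signal needs only these steps. The customary c-fos signal also needs transcription and translation, and CREB phosphorylation does not guarantee either. In AgRP neurons, Gs can raise pCREB and sustain feeding for days while c-fos stays near baseline, although Gq induces c-fos readily.

She should therefore calculate, for each mouse, P = 100 × (pCREB and reporter double-positive cells) / (reporter-positive cells).

Let CNO shift mean P by Δ, with between-mouse standard deviation σ. With n mice per group, the difference has standard error σ√(2/n). Reaching 80% power at two-sided α = 0.05 requires Δ to span 1.96 + 0.84 standard errors. Solving and adding a small-sample correction gives n ≈ 16(σ/Δ)² + 1.

As Δ approaches zero, n grows without limit, which is why c-fos makes a poor endpoint. She should take both inputs from pCREB in her pilot. Evidence for flat c-fos is sparse, so she should also check it on adjacent sections.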